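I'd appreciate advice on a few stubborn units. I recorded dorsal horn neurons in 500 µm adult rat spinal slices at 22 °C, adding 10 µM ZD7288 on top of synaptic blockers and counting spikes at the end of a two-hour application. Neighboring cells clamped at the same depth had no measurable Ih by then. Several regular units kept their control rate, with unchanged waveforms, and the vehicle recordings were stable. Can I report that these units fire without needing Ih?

Yes, go ahead. Continued firing is misleading when spikes are counted before the drug has blocked the current, which can take 70–90 minutes in thick slices at room temperature. You counted at two hours, when Ih was already undetectable at your recording depth, so that concern does not apply.

Express each unit's rate over the final five minutes as a percentage of its rate in synaptic blockers alone. List those above 20% as not inhibited, and report that the units holding their control rate did not appear to require Ih under these conditions.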